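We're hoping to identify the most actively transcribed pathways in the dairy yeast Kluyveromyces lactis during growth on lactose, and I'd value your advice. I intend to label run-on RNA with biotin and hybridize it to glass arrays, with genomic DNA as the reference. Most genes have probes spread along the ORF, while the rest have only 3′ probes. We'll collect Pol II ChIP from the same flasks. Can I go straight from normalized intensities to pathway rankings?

Look at gene length first. In radioactive macroarray run-on of Saccharomyces cerevisiae growing exponentially in YPD, signal declines with ORF length more steeply than Pol II ChIP does, despite genomic DNA normalization. Treat that as an open possibility for your yeast and platform, where it would push pathways with long genes down the ranking.

Average your DNA-normalized replicates and express both assays as z-scores of log2 values. Within each probe layout, plot them against ORF length and add a lowess curve per assay, with an initial span of 20%. If the curves agree, your normalized intensities need no length adjustment.

The pattern to watch for is a run-on curve that descends faster. In that event, calculate each gene's score as z − (run-on curve − ChIP curve), using its own length and probe layout. Multiply by the original log2 run-on standard deviation, add back the mean, and take the antilog. Then report the pathway rankings with and without this correction, marking the pathways that change position.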